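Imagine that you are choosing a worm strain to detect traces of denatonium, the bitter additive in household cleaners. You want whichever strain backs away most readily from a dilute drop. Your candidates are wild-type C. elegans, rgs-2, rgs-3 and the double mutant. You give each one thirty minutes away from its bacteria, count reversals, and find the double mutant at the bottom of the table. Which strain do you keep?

Keep them all until you have tested fresh groups at 10, 30, 45 and 60 minutes off food. At each point, subtract the fraction of equally fasted wild type responding, and go longer if the difference is still growing. Why bother? With quinine, these mutants flip from seemingly defective to hypersensitive, the singles by about thirty minutes and the double at forty-five to sixty. One shared wait could make you discard your best detector. Those times may not hold for denatonium, so let your own curves choose both strain and wait.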